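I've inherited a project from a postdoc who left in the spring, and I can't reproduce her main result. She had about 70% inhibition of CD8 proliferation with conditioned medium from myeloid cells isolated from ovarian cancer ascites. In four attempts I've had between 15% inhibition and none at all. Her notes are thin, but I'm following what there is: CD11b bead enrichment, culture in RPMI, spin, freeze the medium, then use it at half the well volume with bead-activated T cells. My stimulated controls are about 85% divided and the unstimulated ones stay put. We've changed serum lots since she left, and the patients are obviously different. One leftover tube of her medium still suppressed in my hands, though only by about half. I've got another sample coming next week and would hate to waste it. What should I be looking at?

Look first at how the medium is made. Her tube still suppresses in your hands, so your readout works, and storage could explain its weaker effect. The likely causes, in order, are:

- Your cells differ. CD11b captures neutrophils and macrophages in proportions that vary widely between patients. Stain for CD14, CD15 and viability, and separate the populations if numbers allow.
- Your medium is too weak. Ask her about density, duration and any Ficoll step, which removes most neutrophils. Otherwise, try 1 and 3 million cells/ml, harvested at 24, 48 and 72 hours. The late harvest is worth having because medium from blood neutrophils can take two to three days to turn suppressive, though ascites cells may behave differently.
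- The serum changes what the cells release. Compare lots during conditioning if any old serum survives.
- Strong stimulation is hiding modest suppression. Compare your usual bead dose with a quarter of it, and read division index.

Before next week, retest your four batches with fewer beads at 50% and 75% of the well, alongside hers if any remains. If suppression appears, yours are probably just weaker.

Process the new sample promptly, incubate medium without cells as a control, and freeze single-use aliquots at minus 80. Save cell-free ascites too, since it is often suppressive itself and carryover from lighter washing could have contributed to her result.

As a fallback, put some fresh myeloid cells directly with T cells at 1:1 and 1:4, using plate-bound anti-CD3 and soluble anti-CD28 because phagocytes engulf beads.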